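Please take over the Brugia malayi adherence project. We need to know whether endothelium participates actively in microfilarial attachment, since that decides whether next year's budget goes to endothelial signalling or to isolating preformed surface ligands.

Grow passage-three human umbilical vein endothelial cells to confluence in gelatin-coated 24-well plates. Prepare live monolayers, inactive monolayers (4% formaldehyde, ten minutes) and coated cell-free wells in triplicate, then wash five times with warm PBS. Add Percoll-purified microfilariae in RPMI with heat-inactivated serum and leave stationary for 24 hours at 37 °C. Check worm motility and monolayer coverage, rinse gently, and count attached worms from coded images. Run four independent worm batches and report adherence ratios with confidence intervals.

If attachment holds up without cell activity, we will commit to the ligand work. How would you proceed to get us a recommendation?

The costly outcome would be similar attachment to live and fixed cells, followed by a year spent seeking ligands that do not explain binding to living endothelium. Several routes to that result are already covered. Cell-free wells reveal settling and adhesion to gelatin, coverage checks reveal monolayer loss, and motility checks should expose poisoning by leached fixative. Heat inactivation makes complement-mediated attachment unlikely. Fixation might destroy a real ligand, but that would lower attachment and so would not trigger the ligand commitment.

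The harder problem is that formaldehyde changes the surface as well as stopping cell activity. PBS removes free fixative but does not chemically quench reactive adducts on cellular proteins. Worms resting against those proteins for 24 hours could become tethered while remaining motile. Amino acids and serum in the medium should consume much of this reactivity, making extensive tethering less likely, but they arrive only when the worms do. The unfixed gelatin wells cannot reveal it.

Fixation can also alter surface charge, produce membrane blebs and expose normally hidden material. Those changes would persist after quenching. Live cells might therefore bind worms through an induced response while fixed cells retain similar numbers for an unrelated reason. Coverage, motility and agreement among batches would all look satisfactory, yet an adherence ratio near one would not establish a shared mechanism.

Artificial adhesion to fixed cells is thus a credible risk, of uncertain size, and the experiment should proceed with two changes. First, quench the fixed monolayers with glycine before the final washes. Second, add an aldehyde-free inactive comparison, using wells coated with plasma membranes from unstimulated cells of the same passage. Recommend ligand isolation if both inactive preparations retain attachment well above gelatin and approaching live levels, which would give reasonable confidence that preformed components suffice. Loss in both would tentatively favour signalling, while attachment to fixed cells alone would be too doubtful to justify committing the budget.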